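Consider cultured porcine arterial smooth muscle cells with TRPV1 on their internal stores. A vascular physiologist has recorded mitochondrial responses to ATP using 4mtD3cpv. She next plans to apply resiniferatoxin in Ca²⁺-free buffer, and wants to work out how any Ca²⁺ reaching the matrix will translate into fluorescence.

Leak minus reuptake leaves little Ca²⁺ for mitochondria. Signal scales with dynamic range times the change in occupancy, Cⁿ/(Kdⁿ + Cⁿ). For illustration, take Hill coefficient n = 1 and let free Ca²⁺, C, rise from 0.10 to 0.12 µM. Then 4mtD3cpv (Kd 0.6 µM) gains 0.024, while mito-R-GECO1 (0.14 µM) gains 0.045, amplified by its wider range. Therefore choose mito-R-GECO1, however well 4mtD3cpv reports large ATP transients. Published constants vary, so compare both in your cells. Titrate resiniferatoxin to 10 µM and record immediately, because the change can turn negative by 30 minutes.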